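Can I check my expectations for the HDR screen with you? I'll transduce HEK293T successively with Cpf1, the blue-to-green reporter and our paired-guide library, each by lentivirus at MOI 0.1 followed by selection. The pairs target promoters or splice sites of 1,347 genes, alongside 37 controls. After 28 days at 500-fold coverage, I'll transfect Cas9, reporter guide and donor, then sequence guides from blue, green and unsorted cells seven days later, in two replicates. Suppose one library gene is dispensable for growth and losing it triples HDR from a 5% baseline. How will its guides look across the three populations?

Let's follow cells carrying those guides. The gene is dispensable for growth, so they keep their share of the culture over 28 days. Cpf1 and Cas9 use different guide scaffolds, so the library guides won't redirect Cas9 when we cut the reporter.

Could single copies of Cpf1 and the guide pair edit too weakly? To hide the hit, most cells would have to retain gene function. We have selected for each component and allowed four weeks for edits to accumulate, so wholesale failure is unlikely, although individual pairs will vary. Even if only half the cells lose function, we get 10% HDR, still a twofold signal.

Now we sort. With complete loss, 15% of these cells turn green against 5% overall. Blue cells retain an intact reporter, while disruptive end joining mostly makes cells dark. If the extra HDR comes at the expense of those dark cells, blue barely changes, and if it comes from cells that would have stayed blue, blue falls somewhat.

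So we expect effective guides to be enriched up to about threefold in green relative to unsorted cells, roughly 1.6 log2 units, with weaker pairs showing less. They should be flat or modestly depleted in blue, and remain near their starting library abundance in unsorted cells.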